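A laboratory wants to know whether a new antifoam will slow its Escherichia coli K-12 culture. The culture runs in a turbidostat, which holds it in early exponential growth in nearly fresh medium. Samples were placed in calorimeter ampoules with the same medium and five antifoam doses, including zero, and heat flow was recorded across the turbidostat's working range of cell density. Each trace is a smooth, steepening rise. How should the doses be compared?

Growth releases heat in proportion to new biomass. While the medium is barely depleted, biomass increases as exp(μt), so heat flow follows P = P(0)·exp(μt), giving ln P = ln P(0) + μt.

This early rate can mislead when cultures go on to exhaust nutrients or change metabolism, which calls for comparing maximal rate and apparent affinity phase by phase. The turbidostat culture never reaches those stages, so μ is exactly the quantity wanted. Regress ln P on time, check linearity, and divide each slope by that of the antifoam-free sample.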